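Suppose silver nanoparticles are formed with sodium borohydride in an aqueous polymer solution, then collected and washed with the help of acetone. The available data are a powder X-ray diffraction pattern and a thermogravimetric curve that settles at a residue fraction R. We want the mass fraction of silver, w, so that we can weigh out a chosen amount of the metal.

Follow each ingredient into the pan. The polymer burns away and silver remains. Borohydride has become borate, which acetone can precipitate at every wash and which only loses water on heating. Thus R equals w plus the dehydrated salt's contribution, and w cannot exceed R.

To split the residue, use a pattern spanning about 5 to 90° 2θ with copper radiation, checking for borate below silver's first peak near 38°. Rietveld refinement gives the crystalline weight fractions S for silver and T for tincalconite, a hydrated sodium borate.

Let C be the crystalline share of the powder. Then w = CS. Tincalconite keeps 0.69 of its mass on dehydration, so R = C(S + 0.69T). Eliminating C gives

w = R × S / (S + 0.69T).

If salt forms a fifth of the crystals, w is about 0.85R. No universal proportion is established, so measure each batch.

This remains an estimate because diffraction misses amorphous borate and absorption can understate silver. For accurate dosing, assay a nitric acid digest and divide the target silver mass by the measured fraction.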